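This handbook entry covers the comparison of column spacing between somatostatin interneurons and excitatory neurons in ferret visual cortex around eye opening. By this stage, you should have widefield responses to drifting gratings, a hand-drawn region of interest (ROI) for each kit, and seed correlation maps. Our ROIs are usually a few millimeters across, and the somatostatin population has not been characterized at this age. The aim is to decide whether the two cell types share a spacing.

One population has never been shown to be modular. If its activity is widespread, wavelets may fit the ROI boundary and mimic wider columns.

1. Filter broadly (0.05–3.2 mm), because narrow filters manufacture periodicity. Look for repeating patches and a rebound in correlation with distance.
2. Fit Morlet wavelets (k = 7, 24 orientations, 0.005 mm steps) over a range bracketing the expected spacing. Average within kits, since animals are the replicates.
3. Refit each kit's ROI filled with a uniform value. This is the essential control, because it reveals what geometry alone produces. Mean subtraction erases a uniform map, so such pipelines need a smooth, aperiodic decay with matched noise.
4. Within each cell type, run a paired test of data against control. Record both values and the difference's confidence interval, since consistency alone proves little.
5. Place doubtful ROIs over clearly modular maps to confirm that they preserve real spacing.
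6. Compare cell types only if both show patches and depart from their controls. Otherwise, record evoked spacing as not established for the failing group, whose spontaneous activity may still be modular.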